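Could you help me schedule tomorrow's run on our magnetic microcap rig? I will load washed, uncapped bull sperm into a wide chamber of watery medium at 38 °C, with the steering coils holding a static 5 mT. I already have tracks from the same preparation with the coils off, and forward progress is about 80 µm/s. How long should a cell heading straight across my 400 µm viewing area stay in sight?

A hasty correction for the field would make your crossing time too short. Static steering fields can speed up sperm in magnetic caps about 1.6-fold, probably because torque on the cap restrains the head's side-to-side rotation and changes the tail's waveform. Your cells are uncapped, so 5 mT exerts no appreciable torque on their heads.

Use your coils-off speed as it stands. Time is distance divided by speed, so 400 µm at 80 µm/s takes about five seconds. Keep the medium and temperature the same, and record slightly longer to capture complete crossings.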